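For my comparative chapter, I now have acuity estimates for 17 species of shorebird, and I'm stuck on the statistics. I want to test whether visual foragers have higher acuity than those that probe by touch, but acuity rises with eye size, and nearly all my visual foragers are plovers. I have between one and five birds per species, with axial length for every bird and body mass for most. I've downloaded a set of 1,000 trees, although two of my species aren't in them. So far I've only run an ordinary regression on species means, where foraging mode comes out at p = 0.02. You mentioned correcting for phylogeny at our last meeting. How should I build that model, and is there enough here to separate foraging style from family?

Use phylogenetic least squares, but expect it to struggle to separate foraging from family. If visual foraging arose essentially once, in plovers, you have one evolutionary contrast, whatever the p-value.

- Fit log acuity against log axial length and foraging mode on species means, using phylolm with Pagel's lambda. Omit body mass, which largely duplicates eye size.
- Lambda is poorly estimated from 17 species, so also fit Brownian motion.
- Check the missing species for synonyms, then graft them beside congeners and rerun without them.
- Repeat across trees, reporting the foraging effect with intervals that include model and tree uncertainty.

Plot eye-size residuals by family and see whether your visual non-plovers resemble plovers. If the effect depends on plovers alone, report a clade difference consistent with foraging. More visual non-plovers would help most.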